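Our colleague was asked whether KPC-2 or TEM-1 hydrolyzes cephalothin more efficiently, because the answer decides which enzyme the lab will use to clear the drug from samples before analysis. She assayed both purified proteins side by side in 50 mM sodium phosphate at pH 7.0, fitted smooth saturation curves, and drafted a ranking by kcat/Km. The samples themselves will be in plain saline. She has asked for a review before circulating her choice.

The ranking should wait, because the shared buffer handicaps only one enzyme. Phosphate barely affects TEM-1 but competitively inhibits KPC-2, with a Ki near 7 mM. Since Km,app = Km × (1 + [phosphate]/Ki), her KPC-2 efficiency could be up to eightfold too low, and the curves would still look perfect. She should repeat both assays in 10 mM HEPES with 150 mM NaCl at pH 7.0. To confirm interference, she can vary phosphate from 10 to 100 mM, equalizing ionic strength with NaCl, and look for rising Km with steady kcat.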